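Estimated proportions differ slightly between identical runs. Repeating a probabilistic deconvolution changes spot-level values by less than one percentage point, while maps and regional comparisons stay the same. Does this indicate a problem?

No, this is normal. Many probabilistic methods use random initialization, minibatches or sampling, so identical inputs give slightly different estimates. Differences below one percentage point, with unchanged maps and regional comparisons, mean the result is stable enough to use.

To finish up, I would do the following:

1. Set and record a random seed, along with the package versions, settings and reference. Some GPU operations can still produce tiny differences with a fixed seed.
2. Save one run as the final result and make every figure from that output. Averaging the runs you already have is also fine, but will change little.
3. Report the agreement in your methods, giving the number of runs and the largest spot-level difference.

The one place to take care is with very rare cell types or hard cutoffs. A shift from 0.3% to 0.9% looks like a threefold change but is within your run-to-run variation, so summarize such populations by region. Agreement between runs also measures only computational stability, so uncertainty in group comparisons should still come from your biological replicates.

There is no need to train longer or retune the model, and you can carry on with the analysis.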